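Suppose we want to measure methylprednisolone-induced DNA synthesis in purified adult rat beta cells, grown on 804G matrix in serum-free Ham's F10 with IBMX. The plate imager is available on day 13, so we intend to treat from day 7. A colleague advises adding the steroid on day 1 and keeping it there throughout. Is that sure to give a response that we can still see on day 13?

Yes. In this system, continuous treatment from day 1 keeps DNA synthesis elevated through day 15. The schedule follows from how the signal arises.

EdU marks cells that copy DNA while the label is present. To see an increase over vehicle, you must therefore trigger a response and have it running during labeling.

Let S be the day of the first dose and E the endpoint. The cells respond when S is 3 or less. At S = 6 they are viable but do not respond, even after nine days of exposure. Your day 7 start would thus make an active steroid look inactive. The reason for the loss is unknown, but early dosing works regardless.

The response needs about three days to appear, and labeling takes three more. This gives S ≤ 3 and S + 6 ≤ E ≤ 15. A later E calls for longer treatment, with S held fixed.

For E = 13, start 1 µM methylprednisolone and vehicle on day 1. Renew on days 4, 7 and 10, include 10 µM EdU at the last change, and fix on day 13.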